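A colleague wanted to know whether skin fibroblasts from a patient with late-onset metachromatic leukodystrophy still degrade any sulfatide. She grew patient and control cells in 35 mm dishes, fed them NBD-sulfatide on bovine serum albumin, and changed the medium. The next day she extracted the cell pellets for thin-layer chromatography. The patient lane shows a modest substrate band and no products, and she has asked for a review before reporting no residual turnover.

Albumin loading followed by pellet extraction is customary, but it loses signal twice. Little sulfatide enters, and most fluorescent products leave the cells. Her blank lane cannot exclude residual activity.

She should repeat the experiment with a cationic transfection reagent, which can carry anionic sulfatide much as it carries DNA. For each subconfluent dish, she should dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, mix it with 1.5 µL FuGENE HD, and add it to medium without phenol red. After 6 hours at 37 °C, she should wash the cells and chase for 18 hours.

That chase medium is the essential sample. It goes over a conditioned C18 column, followed by a 4 mM hydrochloric acid wash and elution with chloroform/methanol (1:1). She can then dry, redissolve and chromatograph the lipids beside NBD-labeled sulfatide, galactosylceramide and fatty acid.

Uptake may rise three- to fourfold, although the gain in fibroblasts is unmeasured. A pilot beside albumin, checking viability and label per milligram of protein, will tell her.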